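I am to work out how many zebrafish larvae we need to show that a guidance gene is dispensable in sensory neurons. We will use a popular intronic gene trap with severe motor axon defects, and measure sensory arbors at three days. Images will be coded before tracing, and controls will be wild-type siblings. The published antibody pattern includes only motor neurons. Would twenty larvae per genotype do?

Biased tracing would be most people's worry, but coded images deal with that.

What bothers me is that the calculation takes an interrupted gene to be a zero. When suppression is partial, anything that runs on the remainder looks independent. Speech researchers meet this when software set to erase vowel variation from a speaker's headphones leaves much of it in, probably through tracking errors, so unchanged corrections needn't mean that hearing is irrelevant.

Our cassette is the software setting, and normally spliced transcript would be what still reaches the ear. If sensory neurons manage on that, extra larvae will only tighten my confidence interval around an understated effect.

Severe motor defects don't reassure me. The mouse Sema6a trap has strong phenotypes, yet apparently retains enough function to spare an entire cell type that needs the gene. I can only suspect this of our fish, so the sample size must wait for a pilot. I'll obtain a germline coding deletion, confirm protein loss with a validated western blot, and compare it with trap and wild type at the same age and background, assaying correctly spliced transcript too. I'll also recheck the antibody pattern against single-cell expression across development. Then I'll set numbers from the deletion's variability and the smallest sensory defect that we care about.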